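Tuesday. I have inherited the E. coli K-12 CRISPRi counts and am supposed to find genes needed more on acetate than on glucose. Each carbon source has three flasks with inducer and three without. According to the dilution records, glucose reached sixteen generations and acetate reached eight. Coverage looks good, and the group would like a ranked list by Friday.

Can I just use log2 fold change per generation? Suppose a guide bottoms out at −8 in both media. I would get −1 on acetate and −0.5 on glucose, a false acetate hit that every flask would support.

So I need glucose plotted against acetate first. Unless that gives a straight line of slope two, I should judge genes against the library's own curve.

That means working in doublings. With well-covered guides in counts per million, I'll take n = m + log2((x + 0.5)/b), where m is 16 or 8, x is induced abundance and b is that medium's uninduced mean. All six induced columns go together through limma's normalizeBetweenArrays(N, method="cyclicloess"), giving n*. Then I'll rebuild counts as b × 2^(n* − m), rescale to each original depth and round, leaving the uninduced flasks alone.

Before testing DESeq2's interaction in ~ condition * exposure, I must replot. A slope still near two calls for generations of induction as exposure, whereas one near unity calls for an induction indicator.

Ribosomal genes should rarely survive as hits. The correction lacks benchmarking and could hide a truly global acetate effect, so my favorites need individual growth curves.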